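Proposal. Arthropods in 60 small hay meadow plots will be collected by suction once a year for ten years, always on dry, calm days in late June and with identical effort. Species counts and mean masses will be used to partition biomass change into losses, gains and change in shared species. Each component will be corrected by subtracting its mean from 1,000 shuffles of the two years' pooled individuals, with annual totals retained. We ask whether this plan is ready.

Review. Weather is the obvious concern with annual catches, and the restriction to dry, calm days is a reasonable guard against it. My objection is that the correction preserves a quantity that the project sets out to explain. Whatever a randomisation holds fixed appears in its output, and is thrown away when that output is subtracted.

The preserved quantity here is the number caught each year. A meadow that lost a quarter of every population would yield shuffles with the same expected biomass loss, and its corrected decline would vanish. Pooling would also count true species replacement as noise. The fieldwork can proceed, but the analysis would understate decline.

Please derive the baseline separately within every plot-year. Draw k from a Poisson distribution with mean N/2, where N is the catch, and place k random individuals in A and the others in B, redrawing if either is empty. Partition the two in both directions and include these as lag-zero controls. Calculate all between-year partitions from the same halves, pairing A with A and B with B. Regress each component on lag, then refit without the controls to check that they alone do not create the trend. Halves reportedly match true replicates in small suction-sampled grassland plots like these, although the evidence is thin, so compare them with any real duplicates available.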